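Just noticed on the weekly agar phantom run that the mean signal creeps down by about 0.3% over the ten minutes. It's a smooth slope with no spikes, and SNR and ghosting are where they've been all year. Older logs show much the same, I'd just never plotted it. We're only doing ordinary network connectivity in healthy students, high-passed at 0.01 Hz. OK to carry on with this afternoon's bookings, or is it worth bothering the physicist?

Carry on with this afternoon's bookings. A smooth 0.3% drift over ten minutes is normal, and usually reflects the gradients and shims warming up during EPI. It's comfortably within the 1% or so commonly seen on healthy scanners, and your logs show it's your usual baseline. Your 0.01 Hz high-pass will remove a slope that slow, so the connectivity analysis needs no changes.

There's no need to call the physicist. Just add percent drift to your weekly plots, running the phantom at a similar time of day because a cold scanner drifts differently from a warm one. Get in touch if the drift grows week on week or passes about 1%, or if you see spikes, steps or a change in SNR or ghosting.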